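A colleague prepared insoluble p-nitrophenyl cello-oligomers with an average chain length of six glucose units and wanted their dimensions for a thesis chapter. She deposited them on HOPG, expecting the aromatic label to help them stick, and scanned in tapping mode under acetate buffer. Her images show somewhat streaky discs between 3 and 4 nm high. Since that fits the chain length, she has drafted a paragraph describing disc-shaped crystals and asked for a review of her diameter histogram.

Images like these arise when this material sits on graphite, where it appears soft and circular and the tip tracks it poorly. On hydrophilic mica it appears as rigid sheets. The heights differ by only about half a nanometre, so agreement with chain length validates neither her outlines nor her diameters. She should set the histogram aside and remount the same batch before questioning the synthesis.

She should spread 60 µL of a roughly 4 mg/mL aqueous suspension on 1 cm² of freshly cleaved, untreated mica and air-dry it for 16 hours at room temperature. After rinsing with deionised water and removing droplets with gentle carbon dioxide, she should add a hydrophobic border and let it set. She can then tap at low force under 220 µL of 50 mM sodium acetate, pH 5.0, measuring only isolated sheets whose outlines survive rescanning.

The evidence for this choice is limited and largely qualitative, and either surface may reorganise or select particles. Her chapter should describe mica-bound, dried and rehydrated sheets, since the effect of drying is unknown.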